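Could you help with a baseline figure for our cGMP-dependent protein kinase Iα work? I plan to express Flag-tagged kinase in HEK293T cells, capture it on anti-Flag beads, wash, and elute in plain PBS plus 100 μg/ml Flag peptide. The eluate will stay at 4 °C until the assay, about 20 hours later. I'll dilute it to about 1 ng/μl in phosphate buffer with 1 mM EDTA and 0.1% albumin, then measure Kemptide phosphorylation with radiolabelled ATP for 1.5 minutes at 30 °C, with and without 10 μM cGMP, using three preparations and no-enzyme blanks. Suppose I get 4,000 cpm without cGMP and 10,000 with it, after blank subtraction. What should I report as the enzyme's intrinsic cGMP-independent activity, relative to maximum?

The arithmetic gives 40% of maximum, or 2.5-fold activation by cGMP. That is suspiciously high, since fresh, reduced PKG Iα is tightly autoinhibited, with basal activity of roughly 10% or less.

The likely cause is the 20 hours in air-exposed PBS with no reductant or chelator. PKG Iα has oxidation-sensitive cysteines, and oxidation, promoted by trace metals, can raise its activity without cGMP. The EDTA in your diluent arrives too late and cannot reverse this. No-enzyme blanks won't reveal it, and three preparations stored alike could agree closely while sharing the same artefact.

To check, split a preparation and assay one part immediately. Hold the rest overnight with or without roughly 1–5 mM DTT plus EDTA, then compare activities with and without cGMP. Low basal activity in the fresh and protected samples would point to oxidation during storage.

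So 40% describes only your stored eluate and probably overestimates the intrinsic activity substantially. Report the ratio from freshly purified enzyme kept reduced throughout.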